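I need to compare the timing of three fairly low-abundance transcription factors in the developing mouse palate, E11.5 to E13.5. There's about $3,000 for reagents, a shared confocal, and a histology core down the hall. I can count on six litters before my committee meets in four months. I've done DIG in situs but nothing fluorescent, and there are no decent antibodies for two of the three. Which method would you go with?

I'd use multiplexed HCR RNA-FISH on fresh-frozen cryosections. It needs no antibodies, should fit your budget, and shows all three genes in the same section, so staging differences can't distort their order. Fixed whole mounts can miss weak early facial expression, making a fainter gene seem to start later.

1. Order probes now, ideally 30 or more pairs per gene, with three different amplifiers. Expect roughly half to two thirds of your budget to go on these and buffers, but get a quote. Put the weakest gene in 647 and the others in 546 and 594 if your confocal separates them, since 488 has the most autofluorescence.
2. Use one litter for piloting, one each at E11.5, E12.5 and E13.5, and two for repeats or half-day stages around onset. Stage by tail somites or limb shape, and aim for at least three embryos per stage.
3. Freeze unfixed heads in OCT on dry ice. Ask the core for RNase-free, 12 to 14 µm serial coronal sections, and store them at -80°C. Before staining, fix slides in cold 4% PFA for 15 minutes, pass through graded ethanol and rinse in PBS. Heads fixed in 4% PFA overnight at 4°C and sunk in 30% sucrose may also work, but compare sensitivity in your pilot.
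4. Hybridize overnight at 37°C with about 16 nM probe, then amplify overnight at room temperature with 60 nM of each hairpin, snap-cooled separately. Include a no-probe slide and a tissue known to express each gene, which checks the reagents but can't validate a blank palate.
5. Image at 40x or 63x with fixed settings per gene. Compare matched anterior, middle and posterior levels, because palatal expression varies greatly along that axis. Blood cells glow in several channels, so exclude them.

Aim to finish the pilot by week six. If a gene is faint even in its positive control tissue, spend the remaining money on RNAscope for that gene. It is generally more sensitive and would be my first choice if the core already stocks the kit. DIG in situs on adjacent sections are a cheap fallback, while qPCR on dissected shelves gives a useful independent timing check.

Mount all three stages on each slide so they share staining conditions, and report onset as first detection, since probe sets differ in sensitivity.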